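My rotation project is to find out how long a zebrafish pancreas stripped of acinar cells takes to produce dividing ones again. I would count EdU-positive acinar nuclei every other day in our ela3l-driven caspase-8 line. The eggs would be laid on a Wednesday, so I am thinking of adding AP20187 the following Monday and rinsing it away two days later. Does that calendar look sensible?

About a twentieth of the acinar tissue survives treatment at 5–7 days post fertilization, while virtually none survives at 7–9 days. Your Monday start falls on day 5, so dividing acinar cells would soon return in a pancreas that had never been emptied, and you would be timing the wrong event. After the later treatment, expect very few until about six days after washout. For Wednesday eggs, add 5 µM AP20187 the next Wednesday, rinse on Friday, and continue your counts through the eighth day after rinsing.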